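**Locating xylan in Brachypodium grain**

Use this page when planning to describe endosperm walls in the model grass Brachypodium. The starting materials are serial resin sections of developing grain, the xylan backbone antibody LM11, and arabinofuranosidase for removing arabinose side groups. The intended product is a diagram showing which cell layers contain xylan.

1. **Compare pretreatments before drawing.** In oat about 26 days after panicle emergence, three to four layers below the outermost endosperm layer barely bind LM11 after arabinofuranosidase but bind it strongly after NaOH. Whether Brachypodium shares this is unsettled. If it does, an enzyme-only diagram would have false gaps.
2. **Give four neighboring sections 2 M urea for 30 minutes** to aid binding, then wash in phosphate-buffered saline (PBS).
3. **Treat two with 0.05 M NaOH for 90 minutes at room temperature.** For comparison, give the third arabinofuranosidase (1 mg/mL in PBS, one hour) and the fourth PBS. Wash until neutral.
4. **Digest one NaOH section with xylanase** (1 mg/mL, one hour), because true xylan signal should disappear. Investigate any that persists.
5. **Block, label and image all four alike,** so that differences reflect pretreatment. Mark regions that never label as "not detected," since absence requires chemical evidence.
6. **Choose the routine for that stage.** Omit NaOH if the enzyme and alkali maps match, and keep it if it adds xylanase-sensitive regions.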